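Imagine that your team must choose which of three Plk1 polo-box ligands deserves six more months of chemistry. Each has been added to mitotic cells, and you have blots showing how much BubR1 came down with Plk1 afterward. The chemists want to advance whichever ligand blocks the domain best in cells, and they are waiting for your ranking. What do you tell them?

Tell them the faintest band could pick the wrong winner. Inhibiting Plk1 probably dampens Cdk1, which prepares BubR1's docking site. Indirect loss alone can remove around half the signal, nocodazole and okadaic acid notwithstanding, making a half block look like three quarters. Rank instead by the fall from vehicle in bait-normalized phospho-PBIP1, or CENP-U, which Plk1 phosphorylates for itself. Make sure that form survives in the lysate. Then challenge each ligand with a resistant bait, where losses betray indirect action. Reports conflict here, so test both partners in your cells before committing.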